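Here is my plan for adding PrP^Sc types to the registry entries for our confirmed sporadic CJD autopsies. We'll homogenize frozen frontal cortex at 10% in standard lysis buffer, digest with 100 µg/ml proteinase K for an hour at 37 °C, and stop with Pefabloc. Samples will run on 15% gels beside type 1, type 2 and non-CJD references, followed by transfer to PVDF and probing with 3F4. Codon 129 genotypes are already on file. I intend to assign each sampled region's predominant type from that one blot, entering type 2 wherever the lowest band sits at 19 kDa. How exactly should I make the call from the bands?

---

Typing rests on the unglycosylated protease-resistant fragment, the lowest of the three main bands, which runs near 21 kDa in type 1 and 19 kDa in type 2. The issue is whether anything else could mislead at those positions.

Residual normal PrP is unlikely after this digestion, and the non-CJD lane should reveal it. The smaller C-terminal fragments found in sporadic CJD lack the 3F4 epitope, whereas both main types retain it. Digestion conditions can shift mobility slightly or leave partly trimmed products, but a buffered homogenate and a 15% gel with both references should ordinarily resolve the 2 kDa difference. Regional variation is real, yet the entry is explicitly for the sampled region.

That leaves lanes containing both types, which are well recognized in sporadic CJD. Because the entry is the predominant type, a faint 19 kDa band beneath a strong 21 kDa band should not decide it. Codon 129 helps interpret the pattern, particularly the doublet near 19 and 20 kDa seen in MV2 cases with kuru plaques, but should not override the blot.

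The planned method should therefore be reliable for the great majority of samples, and it can go ahead. On an unsaturated exposure with a blank digested non-CJD lane, compare the unglycosylated band with the references rather than the molecular weight ladder. Enter type 2 when the sole or dominant band aligns with the 19 kDa reference, including the MV2 doublet, and type 1 when it aligns with the 21 kDa reference. Where both appear, enter the stronger as predominant and note the other, or record types 1 and 2 together if neither clearly dominates.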